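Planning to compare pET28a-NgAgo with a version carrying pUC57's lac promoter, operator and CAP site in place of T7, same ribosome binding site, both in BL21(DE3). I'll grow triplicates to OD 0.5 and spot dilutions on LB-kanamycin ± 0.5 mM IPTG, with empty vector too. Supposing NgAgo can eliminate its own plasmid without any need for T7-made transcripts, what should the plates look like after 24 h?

IPTG induces both constructs. In the original it works through T7 RNA polymerase, while in the replacement it releases LacI and lets the host polymerase transcribe NgAgo. The cells still make T7 polymerase, but the replacement plasmid has no promoter for it. On your supposition, both plasmids can be eliminated, and cells that lose them cannot keep growing on kanamycin.

The main question is whether the weaker lac promoter supplies enough protein. It is on a multicopy plasmid with the same strong ribosome binding site, and ordinary LB has too little glucose to keep CAP inactive, so I would expect substantial expression. Lower levels could soften the effect, and the T7 version carries an extra expression burden, so the two drops need not match.

Without IPTG, all three strains should grow to similar dilutions. With IPTG, empty vector should largely keep its colony count, while both NgAgo constructs, including the lac version, should give markedly fewer colonies, with growth confined to the more concentrated spots.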